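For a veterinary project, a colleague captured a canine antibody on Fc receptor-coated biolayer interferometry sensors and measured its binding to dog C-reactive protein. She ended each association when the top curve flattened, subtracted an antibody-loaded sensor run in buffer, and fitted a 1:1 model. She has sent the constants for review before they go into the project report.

Such curves record antigen gained minus antibody lost. Antigen binding can hasten an antibody's departure from Fc receptors, so her buffer sensor may undercount the loss, and the flattening may be premature. She should extend the highest concentration well past the plateau, where five to ten minutes can suffice, alongside buffer, unrelated-protein and unrelated-antibody controls. If only the matching pair's raw signal declines faster than the reference, she should remeasure with covalently coupled antibody. Evidence on Fc receptors is sparse, so her own test should decide.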